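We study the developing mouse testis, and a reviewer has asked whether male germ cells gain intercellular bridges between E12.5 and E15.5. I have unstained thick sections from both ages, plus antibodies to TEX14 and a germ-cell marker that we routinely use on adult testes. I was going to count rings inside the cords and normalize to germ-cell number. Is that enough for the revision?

The usual approach equates TEX14 rings with bridges, but it misses any bridge that has yet to accumulate TEX14. In fetal mouse ovaries, coverage goes from approximately half at E12.5 to nine-tenths at E14.5, enough to imitate a near doubling. Even those estimates are tentative, and they are not established for testes, so test for the lag in your sections.

Include RacGAP in the stain and image at intervals of at most 0.5 µm. Keeping TEX14 out of view, count RacGAP rings and bars linking two germ cells. Check each through the stack, preferably with membranes labeled, to exclude ordinary midbodies and remnants. Only afterward, record which bridges have TEX14, accepting patchy signal. Almost every TEX14 bridge should have RacGAP if the stain worked.

Give the reviewer two values per testis: RacGAP bridges per germ cell, and the fraction of those bridges bearing TEX14. The first addresses gain, and the second addresses maturation. Avoid restricting the count to double positives, which would mix the two together again.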